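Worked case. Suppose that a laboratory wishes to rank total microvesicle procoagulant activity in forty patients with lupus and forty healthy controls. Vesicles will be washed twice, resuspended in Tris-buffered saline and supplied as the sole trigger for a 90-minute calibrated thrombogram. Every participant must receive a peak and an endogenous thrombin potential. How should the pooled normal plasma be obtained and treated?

The demanding requirement is that even the least active specimen must drive a regulated reaction to completion. Natural inhibitors keep small stimuli from escalating. An assay that retains them may therefore detect a weak specimen, in the sense of exceeding the blank, without being able to measure it.

Here tissue factor pathway inhibitor (TFPI) holds back the vesicles. Many controls will start late, disagree between duplicates and fail to return to baseline. Their thrombin potential cannot be calculated, and removing them leaves a reference group that looks more active than healthy people are.

Corn trypsin inhibitor should be omitted because it suppresses the vesicles' contact-pathway signal, and phospholipid because it obscures differences between samples. Neither omission removes TFPI, which must be blocked with antibodies. Incubate thawed plasma with inhibitory anti-human TFPI for 15 minutes at 37°C, titrating from 100 µg/mL. Combine 70 µL with 10 µL of vesicles and 20 µL of albumin-containing buffer, and use the same treated plasma for calibrators.

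Because the contact pathway remains open, collect the pool in tubes selected for low contact activation, such as Sarstedt Monovette 0.106 M citrate. The evidence for tube choice is less direct than that for blockade, so accept the batch only when treated blanks are flat for 90 minutes and control curves are complete.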